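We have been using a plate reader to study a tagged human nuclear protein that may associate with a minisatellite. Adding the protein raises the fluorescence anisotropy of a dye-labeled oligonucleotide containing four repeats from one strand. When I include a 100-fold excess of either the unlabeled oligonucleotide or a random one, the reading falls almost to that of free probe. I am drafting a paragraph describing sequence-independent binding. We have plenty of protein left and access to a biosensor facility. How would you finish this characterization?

I would compare affinities across both strands, the duplex and scrambled DNA before writing that paragraph. Competition in a well obeys the same arithmetic as in a gel shift. With limiting protein and saturating probe, about 1/(1 + x/r) of the binding signal remains, where x is fold excess and r is the ratio of competitor to probe dissociation constants (Kd). Setting x to 100 and r to 10 leaves 9%, so a real preference can look like baseline. Your wells also say nothing about the complementary strand, which could bind far more tightly.

1. Order the two strands separately with biotin, prepare the duplex, and include scrambles of the same length and base composition. Whatever else you trim, keep the complementary strand.

2. Add a series that changes repeat count while preserving overall length. Look for a plateau, because a single repeat may be too little for good binding.

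3. Ask the facility for surface plasmon resonance with every DNA loaded equally and sparsely, near 60 response units. Begin with buffer, then double the protein from 50 to 800 nM. Use three-minute injections and ten-minute dissociations, and adjust concentrations to span each Kd.

4. Obtain Kd from R = Rmax × P/(Kd + P), where R is the equilibrium response, Rmax its maximum and P the protein concentration. If simple kinetics fit, koff/kon also works. Express selectivity as ratios, calling the constants apparent because repeats contain multiple sites. Very weak binders get only a lower limit on Kd.

5. Check that the free tag does not bind and that any available binding-site mutant binds less. If the instruments disagree, repeat your competition with the tightest-binding DNA as probe, subsaturating protein and a range of competitor doses.

Your interpretation may survive, since it is unclear how commonly this pattern hides selectivity. Comparable affinities would support it for the DNAs tested. Meanwhile, report DNA binding, competition by excess unrelated DNA and an unresolved preference. Association with the minisatellite in cells will need separate evidence.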